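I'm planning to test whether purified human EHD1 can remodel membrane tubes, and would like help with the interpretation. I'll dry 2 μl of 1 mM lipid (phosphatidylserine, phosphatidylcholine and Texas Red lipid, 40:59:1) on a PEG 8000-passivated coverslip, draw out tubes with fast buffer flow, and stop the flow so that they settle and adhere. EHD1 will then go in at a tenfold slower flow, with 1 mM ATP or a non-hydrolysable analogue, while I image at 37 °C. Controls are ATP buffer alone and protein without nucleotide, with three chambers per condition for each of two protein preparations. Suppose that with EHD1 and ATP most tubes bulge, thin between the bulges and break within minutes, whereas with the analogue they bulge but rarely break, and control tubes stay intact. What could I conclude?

Let's start with what else could break a tube. We have flow, warmth and an illuminated dye that can damage lipids. To explain the result, these would have to cut most tubes within minutes, yet tubes in ATP buffer and those given protein alone survive the same treatment. Even the bulged tubes with the analogue rarely break, so we can set these aside as the main cause.

Next, our tubes are drawn out by flow and pinned to the surface, so they carry some tension and have a restricted lipid supply. That could help a growing bulge thin the neighbouring membrane. But every condition shares the anchoring, so it cannot by itself explain the dependence on nucleotide. It mainly limits how far we can carry the rates over to slack membranes or endosomes.

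Finally, an analogue may imitate ATP imperfectly. The bulges tell us that it supports binding and assembly, so it has not simply left the protein inactive. Comparing bulge coverage and growth in the same movies will show where the process stalls.

We can conclude that purified EHD1 is sufficient to remodel and sever these anchored, phosphatidylserine-rich tubes. ATP binding supports bulging, and efficient progression to scission depends on hydrolysis. Breaks in the thinned stretches would fit a scaffold that widens the tube beneath it while narrowing the membrane in between, although we would need labelled EHD1 to place the scaffold directly.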